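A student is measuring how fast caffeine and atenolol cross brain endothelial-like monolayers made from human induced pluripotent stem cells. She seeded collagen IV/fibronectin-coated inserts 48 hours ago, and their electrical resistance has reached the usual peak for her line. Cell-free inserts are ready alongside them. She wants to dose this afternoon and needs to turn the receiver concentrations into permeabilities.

Measured flux combines passage through cells with leakage between them, so it best reflects the cells when junctions are tightest. Mouse embryonic stem cell derivatives take about a week to get there, which makes a two-day assay misleading. Her cells are human and already at their peak, so she should dose today.

At early times, the accumulation rate is proportional to area and donor concentration, giving Papp = (dQ/dt)/(A × C₀). The filter and monolayer resist transport in series, so her cell-free inserts supply the correction: 1/Pe = 1/Papp − 1/Pblank.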